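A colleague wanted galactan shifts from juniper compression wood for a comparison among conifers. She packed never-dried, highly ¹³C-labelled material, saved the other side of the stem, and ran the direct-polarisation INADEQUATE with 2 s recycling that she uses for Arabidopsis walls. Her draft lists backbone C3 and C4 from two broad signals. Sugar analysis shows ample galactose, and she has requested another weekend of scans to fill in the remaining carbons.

Fast-recycled INADEQUATE suits mobile galactan, but compression-wood galactan is relatively immobile and disordered, and extra scans cannot narrow its lines. Evidence comes only from pine, so first check that her signals stay broad in 1D cross-polarisation and in direct polarisation at 2 s and 20 s.

If so, she should run cross-polarisation proton-driven spin diffusion with 30 ms mixing on both stem sides. Subtracting opposite-wood slices from compression-wood slices at 78.5 ppm (4-linked C4) and 69.5 ppm (terminal C4) should expose each residue. She should scale on cellulose at 89 ppm, vary that scaling and keep only stable peaks.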